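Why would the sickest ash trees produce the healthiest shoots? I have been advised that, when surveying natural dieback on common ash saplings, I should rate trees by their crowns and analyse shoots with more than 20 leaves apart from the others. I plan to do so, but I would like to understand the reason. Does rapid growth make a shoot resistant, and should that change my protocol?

The cause is unsettled, so don't describe these shoots as resistant. What happens is that, on naturally infected common ash saplings, shoots above 20 leaves show less leaf necrosis and much less mortality by the following growing season. Most are collar sprouts on badly damaged trees. The comparison behind this is small and was not matched, so it cannot separate vigour from circumstance. For example, sprouts might be tagged as replacements for dead shoots in hot summers with little disease, in which case adjusting for plot and year would be enough.

Your plan holds under either explanation, because it stops a thriving sprout from making a failing tree look well and still preserves the sprout's record.

Tag terminal shoots on two accessible lower branches, and rate each crown yearly. Count leaves, leaves with lesions and scars in September. Next season, record shoots as alive, dead or, when girdled below the annual shoot, missing. Run your main analysis on shoots with up to 20 leaves, state that the rest were excluded, and give their share, necrosis and mortality in a separate paragraph.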